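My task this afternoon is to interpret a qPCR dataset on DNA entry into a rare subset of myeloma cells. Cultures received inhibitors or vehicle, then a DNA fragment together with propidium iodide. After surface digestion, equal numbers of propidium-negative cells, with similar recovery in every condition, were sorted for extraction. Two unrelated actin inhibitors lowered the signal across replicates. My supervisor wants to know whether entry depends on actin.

Rare uptake would concern me if the lysates included drug-damaged cells, because DNA leaking into even a few could outweigh the genuine signal. Here the dye was present alongside the DNA, and only cells that excluded it were extracted, so the leaky cells have already been removed. I can analyze these data normally. I will normalize the fragment to the genomic reference, divide by vehicle, and summarize the replicates. Consistent decreases with two unrelated inhibitors support actin-dependent entry, and that is what I will report.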